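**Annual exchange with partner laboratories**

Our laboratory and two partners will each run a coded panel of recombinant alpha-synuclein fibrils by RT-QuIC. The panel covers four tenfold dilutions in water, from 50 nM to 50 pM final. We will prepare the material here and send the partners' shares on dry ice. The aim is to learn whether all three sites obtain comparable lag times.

1. **Send concentrated stock, and freeze our share too.** Running fresh dilutions here while shipping frozen ones could make the partners look faster. In at least one RT-QuIC format, one freeze–thaw markedly shortens the lags of fibrils diluted in water. Low doses move most, which rules out a single correction.

2. **Prepare identical aliquots.** Snap-freeze 50 µM monomer equivalents in 50 mM Tris pH 7.0, 100 mM NaCl and 0.02% sodium azide, and store at −80 °C. Every site then starts alike.

3. **Thaw once and dilute on the day, following one written procedure.** This keeps histories equal. Uniformly frozen dilutions might serve just as well.

4. **Supply the diluent.** Cerebrospinal fluid hastens seeding in one assay and strongly inhibits it in another, and donors can differ by hours. For any clinical extension, send everyone the same several seed-negative donor fluids to spike at one low dose beside water.

5. **Run triplicates with unseeded controls, and log every thaw.** These reveal scatter, spontaneous aggregation and handling differences.

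6. **Compare only matched runs.** If a site freezes its dilutions, send new stock and repeat that plate.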